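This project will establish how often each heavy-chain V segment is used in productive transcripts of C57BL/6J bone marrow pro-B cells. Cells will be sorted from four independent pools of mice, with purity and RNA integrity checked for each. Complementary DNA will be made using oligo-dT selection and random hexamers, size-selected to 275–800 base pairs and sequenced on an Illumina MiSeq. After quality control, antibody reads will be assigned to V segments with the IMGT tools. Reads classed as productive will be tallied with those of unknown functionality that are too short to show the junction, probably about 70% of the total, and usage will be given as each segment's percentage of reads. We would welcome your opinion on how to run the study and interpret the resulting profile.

The critical detail is that about 70% of the counted reads will not show the junction, and these are pro-B cells. In mature B cells, most heavy-chain transcripts are productive, so including such reads is often reasonable. Pro-B cells are still rearranging and have largely not passed selection for a working heavy chain. Roughly two-thirds of new joins are out of frame, and unrearranged V segments also produce germline transcripts that a short read cannot distinguish from rearranged ones.

Nonsense-mediated decay will reduce the nonproductive share, but it will not remove the germline contribution. Germline transcription varies among V segments, so it will change their relative percentages, and all four pools will reproduce the same bias. Short reads also discriminate poorly between closely related segments.

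As designed, the profile would describe overall V-segment transcription and could not be reported as productive usage. Restrict the main analysis to confidently assigned reads with an in-frame, stop-free junction, and report the unknown reads separately. Recover depth by sequencing more or, preferably, using constant-region-primed 5′ RACE with molecular identifiers.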